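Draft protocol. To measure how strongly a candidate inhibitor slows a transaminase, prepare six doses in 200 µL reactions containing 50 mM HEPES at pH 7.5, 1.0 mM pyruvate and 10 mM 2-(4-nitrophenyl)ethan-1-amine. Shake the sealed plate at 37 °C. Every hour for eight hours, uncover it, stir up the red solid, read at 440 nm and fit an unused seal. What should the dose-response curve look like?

Comments. This design compares wells holding very different quantities of undissolved material. Light passing through a suspension is lost to scattering as well as absorption, and twice the solid need not give twice the reading. Dividing by a control does not cancel an error that varies with the amount present.

Here the uninhibited wells will be thick with precipitate while strongly inhibited wells stay nearly clear. An effective inhibitor should still give a falling curve, but its midpoint could shift in either direction, misrepresenting the potency. Solid discarded on seals would also understate later turnover.

The red product becomes quantifiable when it is caught on adhesive, where it lies as a transparent layer. Revise the handling as follows.

1. Set up each dose in quadruplicate, with blanks and inhibitor-free standards of 0.1–1.0 mM pyruvate.
2. Press optically clear adhesive PCR film over every well, and record a baseline.
3. Shake film side down at 600 rpm, so that the liquid wets the adhesive.
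4. Each hour, turn the plate upright and read nine positions per well at 440 nm through the film.
5. Invert and continue, never stirring up the solid or changing the film.
6. Let the standards finish, at about 24 hours, and read them through that same film to calibrate the curves.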